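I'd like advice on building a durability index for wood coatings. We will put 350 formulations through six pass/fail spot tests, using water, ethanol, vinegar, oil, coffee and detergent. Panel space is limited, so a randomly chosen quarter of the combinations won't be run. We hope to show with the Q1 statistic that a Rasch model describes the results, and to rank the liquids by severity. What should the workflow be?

Pass/fail results that obey a Rasch model include some unlikely outcomes, such as a weak coating surviving a harsh liquid. Filling untested combinations with their likeliest outcome supplies none of these. On five-item scales with a quarter missing, such rounding makes Q1 reject a true model most of the time, even with randomly placed gaps.

Fit only the tests you run, by marginal maximum likelihood, and rank the liquids from that fit. Should you need a filled grid, assign passes at random with probability 1/(1 + exp(δ − θ)), where δ is liquid severity and θ is coating durability. Either choice keeps false rejection far nearer its nominal level.

Those rates are established for simulated five-item scales, so check your six-test design. Generate many datasets from your fit, delete a quarter of the results both randomly and by durability, and repeat the analysis. Compare rejection rates and estimates with those from the undeleted data. Then judge the index on the unfilled results, removing a liquid only if its misfit survives the random draws.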